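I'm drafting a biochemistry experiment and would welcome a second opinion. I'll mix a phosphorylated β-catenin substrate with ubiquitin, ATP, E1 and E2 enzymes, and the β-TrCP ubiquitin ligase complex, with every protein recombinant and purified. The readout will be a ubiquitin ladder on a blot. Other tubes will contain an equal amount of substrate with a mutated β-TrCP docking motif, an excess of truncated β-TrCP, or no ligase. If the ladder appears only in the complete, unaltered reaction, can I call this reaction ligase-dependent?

Yes, that reading would be sound.

The time for caution is when a motif mutant and a receptor fragment are used inside cells. Both obstruct the same docking site, so they don't reveal which cellular partner does the work, and siRNA doesn't guarantee that the ligase is gone. For example, HIV-1 Vpu keeps countering the antiviral protein tetherin after β-TrCP siRNA in 293T cells, although deleting both β-TrCP genes in 293FT cells leaves it about as weak as its motif mutant. Outcomes there are not uniform across labs, so cellular claims call for a local check by knockout and add-back.

Your tubes contain only the proteins you put in. There is no pool of unidentified partners, and the tube without ligase really has none. Comparing it with the complete mixture tests the requirement directly.

Incubate the four reactions for the same time, stop them together, and run them on one gel. If the lanes come out as you describe, write that ubiquitination in the reconstituted reaction requires both the β-TrCP ligase and an intact docking motif.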